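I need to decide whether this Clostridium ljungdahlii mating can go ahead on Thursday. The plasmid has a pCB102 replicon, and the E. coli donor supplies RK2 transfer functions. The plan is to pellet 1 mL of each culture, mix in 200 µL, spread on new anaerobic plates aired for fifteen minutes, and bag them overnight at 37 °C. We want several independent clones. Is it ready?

A poor replicon would be most people's first fear, but pCB102 works well in this species.

What bothers me is that a step relying on physical attachment stays wet throughout. Liquid gives cells room to move, and they probably remain paired much better once it has been drawn off. Fifteen minutes of airing will affect only the skin of this agar, and the bag then conserves whatever I add. On top of that, I would have about a fortieth of the recommended recipients for a very rare event. I could wait a week for empty selection plates.

So it isn't ready, because it needs much less water and many more cells. I'll dry the plates unsealed and inverted at 37 °C for one to two days and return them to the chamber to become anaerobic, even if Thursday slips. Each culture goes up to 40 mL, and the combined volume comes down to about 100 µL. I'm striking out the bag and writing in that the spread must dry completely during its 12–20 hours.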